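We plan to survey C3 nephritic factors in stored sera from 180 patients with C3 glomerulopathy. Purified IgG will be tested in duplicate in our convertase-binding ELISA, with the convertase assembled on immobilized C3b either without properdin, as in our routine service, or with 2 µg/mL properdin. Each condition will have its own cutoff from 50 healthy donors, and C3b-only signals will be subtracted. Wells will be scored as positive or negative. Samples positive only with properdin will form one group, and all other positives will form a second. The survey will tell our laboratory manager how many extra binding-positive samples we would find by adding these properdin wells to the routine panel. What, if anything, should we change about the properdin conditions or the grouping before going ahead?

I start from what the manager needs, which is the number of samples that the routine wells miss and the properdin wells catch. The first group is exactly that. Samples positive in both conditions, or only without properdin, are already detected, so pooling them loses nothing for this purpose.

Would a properdin-only result prove that the antibody requires properdin? It would not, because properdin stabilizes the convertase and may simply leave more target for a weak antibody. But that sample is still an extra detection, so I see no need for a titration or functional assay. Likewise, properdin might mask an epitope, but the routine wells remain to catch those antibodies. Another concentration might give another yield, yet 2 µg/mL is the condition being considered for service.

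Could higher background create positives? The separate donor cutoffs deal with a general shift. Some borderline samples will cross a cutoff by chance, although duplicates limit this, and the same would happen in routine use.

What remains is IgG that binds properdin itself. Properdin can attach to immobilized C3b, so such an antibody could give a signal only in the new wells, survive subtraction of a C3b-only blank and exceed the healthy cutoff. Purifying IgG would not remove it. I would expect this to be uncommon, but even a few cases could matter if the extra yield is small.

I would keep the properdin concentration and both groups as planned. My one addition is to retest the properdin-only positives on C3b plus properdin without factor B, alongside the complete convertase, and note how many are explained by that control. I am confident that the design answers the manager's question, and I expect most clear extra positives to need the convertase, though I cannot predict their number.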